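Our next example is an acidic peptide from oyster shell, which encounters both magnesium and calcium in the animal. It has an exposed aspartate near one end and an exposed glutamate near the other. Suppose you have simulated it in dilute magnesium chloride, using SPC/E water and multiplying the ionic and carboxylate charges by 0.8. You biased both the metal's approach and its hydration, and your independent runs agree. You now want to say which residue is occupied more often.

These occupancies arise as an ion sheds a water molecule, touches a carboxylate and leaves again, many times over. The balance depends on the charges we assign, so ask whether they suit the ions being compared.

Calcium keeps more of its charge beside oxygen than magnesium does. Give both a factor of 0.8, and magnesium can win by around 3 kJ/mol for no physical reason. To rank those metals, you would first tune each against acetate, starting calcium at 0.85.

But look at what is in our box. The salt is magnesium chloride. Whatever the oyster encounters, we are comparing two residues competing for one kind of metal, and 0.8 serves that metal reasonably well.

So carry on normally. Reweight the frames to remove the sampling bias, and count contacts using the same ion–carbon cutoff, say 0.4 nm. Then calculate G(Asp) − G(Glu) = −RT ln(PAsp/PGlu). Move the cutoff a little, and take error bars from your independent runs. If the difference stays clearly negative, aspartate is the more occupied residue.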